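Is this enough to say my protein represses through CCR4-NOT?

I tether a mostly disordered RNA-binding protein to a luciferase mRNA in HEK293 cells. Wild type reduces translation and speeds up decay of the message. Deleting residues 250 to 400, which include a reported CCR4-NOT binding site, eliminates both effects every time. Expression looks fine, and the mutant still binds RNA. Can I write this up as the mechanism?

Not yet. You would see the same thing if the repressive element sat at, say, 410 to 440 and stopped working when you removed its neighbor. Repeats, good blots and RNA binding cannot exclude that.

Your priority is a series of roughly 20-residue deletions running without gaps through 250 to 400 and out into both sides. Subdivide any hits. Alongside these, tether tagged fragments of the same isoform, trimmed from either end, including some without 250 to 400. Score everything as (mutant − empty vector)/(wild type − empty vector) within each experiment.

An internal hit supports your assignment. If only a flanking deletion hits, and that flank represses alone, move your assignment there. No hits could mean redundancy, spacing or folding, which fragments help distinguish.

Next, swap each required stretch for scrambled or unrelated residues of identical length. Measure translation and decay separately, because a stretch can be a spacer for one while its sequence matters for the other. An effect that survives the swap probably needs only spacing.

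Then try several small mutations that demonstrably prevent CCR4-NOT binding. Continued repression would argue against your candidate.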